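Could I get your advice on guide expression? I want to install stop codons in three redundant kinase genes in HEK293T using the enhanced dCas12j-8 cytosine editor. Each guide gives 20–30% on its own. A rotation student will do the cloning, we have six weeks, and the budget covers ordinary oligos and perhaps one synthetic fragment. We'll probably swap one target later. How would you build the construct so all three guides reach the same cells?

I'd put all three guides in one U6-driven array, so any cell receiving it gets the full set. Alternate the Cas12j-8 direct repeat with your validated spacers, then finish with an optional last repeat and the terminator. Leave out tRNAs and ribozymes. Although purified Cas12j processes arrays through the active site that is disabled in your editor, a plain three-guide array can edit about as well as single guides in 293Ts.

Your student can assemble this by Golden Gate from three annealed, phosphorylated oligo pairs. Put the unique overhangs within the spacers, and swapping a target later will only take a few new oligos.

Clone and sequence two spacer orders in the first two weeks, since position can affect activity. In week three, compare them with the single guides, alone and mixed, as not every spacer set may work equally well. Use about 750 ng editor and 250 ng total guide plasmid per 24-well and harvest at 72 hours. Keep an array that matches the mixture. If arrays and mixture both trail the singles, suspect guide dose or competition for the editor.

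Keep the synthetic fragment in reserve. If both arrays clearly trail the mixture, spend it on a version with a 3′ HDV ribozyme or with tRNA separators, which host enzymes process, though neither is a sure fix. Alternatively, PCR your three working U6 cassettes into one backbone, which is bulkier but avoids array processing altogether.

Aim to plate single cells by week four, ideally after sorting or selecting for transfection. Complete triple knockouts will be uncommon because 293Ts often carry three or more copies of a gene, so keep the pool growing for a second round.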